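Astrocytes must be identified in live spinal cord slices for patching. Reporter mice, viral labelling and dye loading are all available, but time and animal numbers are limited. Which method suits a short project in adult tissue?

I'd use reporter mice, ideally Aldh1l1-EGFP, provided adults are ready to use. They label astrocytes broadly in grey and white matter and need no surgery or loading, so nearly every animal can give recordings. GFAP-EGFP also works, but labels a patchier subset.

The alternatives, in order, are:

1. Aldh1l1-CreERT2 with a tdTomato reporter is excellent if the cross already exists. A typical regimen is tamoxifen at 75 mg/kg daily for five days, followed by a wait of one to two weeks.
2. Sulforhodamine 101 is the quickest fallback if reporters would need breeding. Load at 0.5 to 1 µM for 20 minutes at 34 °C, then wash for at least 10 minutes. Labelling is weaker and less selective in caudal regions than in hippocampus, and the dye can alter neuronal excitability, so pilot it and verify every cell.
3. AAV5 or AAV9 with a GfaABC1D promoter makes sense if you also need a sensor or manipulation. Allow about three weeks, and expect some gliosis after intraspinal injection.

Whichever you use, confirm identity on break-in. Look for a soma around 10 µm across, a resting potential near −70 to −85 mV, low input resistance, a roughly linear current-voltage relation and no action potentials. Pipettes of 5 to 7 MΩ with a potassium gluconate internal work well. Include biocytin or an Alexa dye in early recordings, because oligodendrocytes can also look passive, whereas bushy processes identify a grey matter astrocyte.

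Adult slice health will probably limit your yield more than labelling. Perfuse with cold, oxygenated NMDG or sucrose solution, remove the cord quickly, support it in agarose and cut at about 300 µm. With NMDG, limit warm recovery to about 10 minutes, then rest slices for an hour in holding solution. If your question allows, start in the superficial dorsal horn, where sparse myelin makes cells much easier to see.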